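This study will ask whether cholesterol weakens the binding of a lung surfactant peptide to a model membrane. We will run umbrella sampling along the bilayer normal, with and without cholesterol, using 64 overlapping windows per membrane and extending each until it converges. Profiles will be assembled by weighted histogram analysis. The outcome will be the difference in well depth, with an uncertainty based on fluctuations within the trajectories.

Uncertainties will be estimated directly from the simulation statistics. We considered whether a separately inferred noise level was needed, because in peptide–membrane umbrella sampling it can matter greatly. That problem occurs when a Gaussian process kernel is learned while the noise is held at its sampling estimate. The fitted length scale then collapses, and the profile becomes several times less accurate. Weighted histogram analysis of many converged windows has no kernel and no length scale to learn, so this failure cannot arise in our analysis.

For each window, we will discard the equilibration period and divide the remainder into blocks longer than the correlation time. We will solve the weighted histogram equations and set the free energy to zero in bulk water. We will then resample whole blocks within each window, rebuild the profile for each resample, and take the standard deviation of the well depths as the standard error. Because the two membranes are simulated independently, their errors will be combined in quadrature. We will report the cholesterol effect with this conventional uncertainty.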